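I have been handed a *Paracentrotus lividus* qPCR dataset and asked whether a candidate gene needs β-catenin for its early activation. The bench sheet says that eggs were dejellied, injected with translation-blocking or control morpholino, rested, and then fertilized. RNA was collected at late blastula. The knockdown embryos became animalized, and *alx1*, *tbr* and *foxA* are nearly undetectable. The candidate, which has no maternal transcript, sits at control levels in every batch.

The first thing to check is whether the morpholino went in before the sperm, and the bench sheet says it did. Translation was already blocked when fertilization would have set off the burst of β-catenin synthesis.

I would distrust an unchanged transcript if these had been injected as zygotes. In this species, some 20 minutes of production is enough to bring the β-catenin-dependent skeletogenic genes to roughly control levels, and the embryos still end up animalized. Here there was no such head start. The loss of *alx1* and *tbr* agrees with that, since they would have survived a late block.

I can use the ordinary analysis. I will normalize to the reference genes, calculate knockdown-to-control ratios within each batch, and report the candidate's fold change with its variation. My conclusion will be that its activation shows no detectable dependence on β-catenin translation at late blastula, with the usual qualification that bulk qPCR can miss small or spatial changes. There is no reason to repeat the injections.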